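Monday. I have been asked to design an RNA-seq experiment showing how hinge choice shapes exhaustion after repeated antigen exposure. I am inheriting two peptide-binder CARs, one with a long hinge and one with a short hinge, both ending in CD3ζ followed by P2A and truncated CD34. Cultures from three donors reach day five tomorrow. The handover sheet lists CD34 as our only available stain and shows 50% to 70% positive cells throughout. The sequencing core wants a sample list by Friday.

My first thought is to match CD34 percentages, stimulate, and sort CD34-positive cells for RNA. But what would I conclude if one arm looked less exhausted? Cells with hardly any CAR would look that way too, because they would barely respond to antigen. A shared transcript does not guarantee that both proteins accumulate, and one construct can fail while its close relative is fine. I don't know how likely that is, so I need to see the receptor before I book libraries.

Tomorrow I will repeat the CD34 stain, then wash and lyse about five million cells per culture, along with each donor's untransduced cells. I will add a known expressing CAR and marker-free versions if we have any. Equal protein amounts go on a reducing gel, and I will probe for the CD3ζ cytoplasmic region, starting at 0.2 µg/mL. That works whatever the hinge. GAPDH needs its own antibody species and fluorescence channel because these small CARs could overlap it.

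Every lane should have native CD3ζ around 16 kDa. I will look for an extra band at the residue count times 0.11 kDa, allowing for glycosylation. Anything much larger could be an uncleaved fusion with CD34. Using an unsaturated scan, I will calculate (CAR/GAPDH)/(CD34-positive fraction) and compare within donors. There is no validated threshold, and this will not tell me what reaches the surface.

Friday's list depends on the answer. With similar expression, I will equalize CD34 fractions using untransduced cells and base stimulation ratios on CD34-positive counts. With a substantial gap, I must report any transcriptional difference as confounded. If a CAR is barely visible while native CD3ζ is clear, the RNA-seq waits, since extra cells cannot repair that comparison. I would sequence the plasmid and try the CAR without its marker cassette. If that restores expression and function, both arms move to that format, or to another common format that I verify again.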